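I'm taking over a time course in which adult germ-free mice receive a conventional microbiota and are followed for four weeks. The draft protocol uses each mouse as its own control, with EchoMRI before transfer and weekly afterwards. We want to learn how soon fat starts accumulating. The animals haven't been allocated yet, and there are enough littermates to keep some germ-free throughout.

Pairing only cancels errors that stay constant, and the caecum shrinks after colonisation. At baseline, an unpredictable part of its contents may be counted as fat. As that contribution disappears, real fat gain could look like a plateau or even a loss.

Deducting caecal mass from body weight wouldn't alter those fat values. A final scan with the caecum excised wouldn't recover the baseline either, and it can itself elevate readings in conventional mice.

I'll therefore allocate separate cull groups at baseline and the key time points, with age-matched germ-free controls. One of us will record body and full caecal weights. Another will receive numbered carcasses with the caecum already gone and weigh interscapular brown, inguinal and visceral depots, always following the same boundaries. At each time, I'll fit depot grams against colonisation status and live lean mass, treating the result as an index of fatness.

Support for this artefact comes from a single laboratory, so I'll also compare terminal live scans with summed depots to see whether their relationship shifts as caeca shrink.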